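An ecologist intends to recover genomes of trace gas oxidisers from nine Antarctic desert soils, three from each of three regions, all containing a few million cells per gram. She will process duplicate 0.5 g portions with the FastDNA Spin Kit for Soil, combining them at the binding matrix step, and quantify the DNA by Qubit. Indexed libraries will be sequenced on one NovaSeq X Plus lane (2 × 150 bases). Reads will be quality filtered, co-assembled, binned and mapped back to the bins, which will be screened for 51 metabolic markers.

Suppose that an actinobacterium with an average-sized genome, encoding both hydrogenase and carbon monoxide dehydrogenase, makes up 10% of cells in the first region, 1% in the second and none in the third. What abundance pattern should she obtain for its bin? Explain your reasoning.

With an average-sized genome, the organism's share of microbial reads should approximate its share of cells. Could reagent contamination distort this in such sparse soil? The pooled gram contains a few million cells at roughly 4 fg of DNA each, giving around 10 ng, or a few nanograms after losses. Reagents and clean handling typically contribute picograms, far too little to shift the pattern. The lane supplies tens of gigabases per soil, so even 1% abundance gives ample coverage for detection and binning.

Her bin should therefore recruit roughly 10% of microbial reads in the first region, 1% in the second and essentially none in the third.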